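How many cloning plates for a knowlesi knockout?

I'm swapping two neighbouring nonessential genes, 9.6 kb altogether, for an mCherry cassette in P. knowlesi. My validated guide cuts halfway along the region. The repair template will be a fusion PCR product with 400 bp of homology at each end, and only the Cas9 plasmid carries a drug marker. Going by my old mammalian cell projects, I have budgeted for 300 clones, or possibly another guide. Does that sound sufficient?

Budgeting for 300 clones greatly underestimates how many survivors will be edited. In knowlesi, that fraction drops gradually as arms move away from the cut, and longer arms restore much of it. Keep your guide and make each arm at least 800 bp. At your distance, that should take you from around 15% to around half. These are loose estimates from limited evidence, so measure the red fraction, p, once the culture recovers. Screening ln(0.05)/ln(1 − p) clones gives a 95% chance of a hit. At one half that means five, and a dozen provides spares.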